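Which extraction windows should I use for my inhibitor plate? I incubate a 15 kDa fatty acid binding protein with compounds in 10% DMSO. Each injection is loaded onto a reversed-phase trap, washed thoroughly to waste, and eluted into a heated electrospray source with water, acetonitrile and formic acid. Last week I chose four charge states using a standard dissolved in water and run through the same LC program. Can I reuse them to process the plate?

Shifting those windows because the wells contain 10% DMSO would move them away from your best signal. You can reuse them as they are.

The case that calls for new windows is one in which DMSO is sprayed together with the protein but was missing when the charge states were chosen. In a heated source, roughly 5–15% DMSO can lower the charge even of acid-unfolded protein, by about two or three charges near 15%. Findings vary among labs, so anyone infusing such a mixture should check a control at that concentration.

Your trap wash settles the matter. DMSO is barely retained on reversed-phase material and goes to waste while the protein stays bound. The protein then reaches the source in the same water, acetonitrile and formic acid as your standard did, and that is the solvent that counts.

Extract your four states at m/z = M/z + 1.007, where M is the average mass and z is the charge. Add corresponding windows for any expected adducts, and process the plate normally.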